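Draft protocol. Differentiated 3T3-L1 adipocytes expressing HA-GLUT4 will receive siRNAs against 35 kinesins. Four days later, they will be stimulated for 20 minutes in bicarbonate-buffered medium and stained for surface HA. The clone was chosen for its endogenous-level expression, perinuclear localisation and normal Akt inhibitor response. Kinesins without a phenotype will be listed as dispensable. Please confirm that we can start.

Comments. The clone was selected on tests that differ from its intended job. Such tests can leave a blind spot undiscovered, because none involves the perturbation to be used. Here that is gene depletion, which a well-behaved GLUT4 reporter can largely fail to register, for reasons not yet known. Your dispensable list could therefore include motors that native GLUT4 needs. Before starting:

1. Knock down about ten regulators, including Rab10, Trarg1 and Vps45, in this clone and its parent, and confirm comparable depletion.
2. At 0, 0.5 and 100 nM insulin, measure surface HA in the clone, native surface GLUT4 in the parent, and transferrin receptor in both.
3. Regress the clone's control-normalised responses on the parent's. Accept a slope near one with replicate-level scatter. Agreement for the receptor alone points to the reporter.
4. Retest kinesins in parental cells before calling them dispensable.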